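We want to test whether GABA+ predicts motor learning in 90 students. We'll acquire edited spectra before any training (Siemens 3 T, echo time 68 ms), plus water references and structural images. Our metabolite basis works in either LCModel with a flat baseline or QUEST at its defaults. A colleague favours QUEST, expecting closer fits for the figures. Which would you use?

Many would worry that practice itself changes GABA, but you scan beforehand. The real difficulty is that both candidates have an incomplete inventory of signals, and closeness of fit rewards whichever hides the gap better. An error in the fixed part of a model passes into the fitted part, often invisibly. When a voltage dye is calibrated using wrongly assumed ion permeabilities, the curve is smooth, yet its slope misreports every later response.

Your inventory lacks the macromolecules that supply roughly half the 3.0 ppm peak, and a neighbouring 3.2 ppm feature that is prominent in Siemens data. Default QUEST probably stretches GABA across both and overestimates GABA+. Its values follow tissue composition less well, so you could miss a true association with learning.

Of the two, take flat-baseline LCModel. It leaves conspicuous residual peaks, but largely keeps the 3.2 ppm feature out of GABA, which matters more. Confirm that on a group-mean plot of the components. If you can, add a Gaussian at 3.0 ppm (two protons, 14 Hz at half maximum), report it together with GABA, and check that it hasn't spread either. Expect only a modest gain. To settle things with your colleague, compare bootstrapped rank correlations with grey matter fraction, using water-referenced estimates before tissue correction, and distrust a method that falls clearly behind.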